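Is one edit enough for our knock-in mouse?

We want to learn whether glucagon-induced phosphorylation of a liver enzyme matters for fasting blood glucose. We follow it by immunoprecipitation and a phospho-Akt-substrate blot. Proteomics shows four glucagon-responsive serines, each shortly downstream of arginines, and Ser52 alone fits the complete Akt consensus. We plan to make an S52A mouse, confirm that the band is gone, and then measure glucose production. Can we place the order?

Test the allele in hepatocytes first, because S52A will probably keep the band. This antibody can recognize PKA-type sites without the −5 arginine, making all four serines candidates. Normal fasting glucose in that mouse would therefore not show that the phosphorylation is dispensable.

Compare wild type, single mutants and combinations, with and without glucagon. Normalize to recovered enzyme, then divide each mutant's induced increase by the wild-type increase. Combine substitutions until induction reaches background, verify that the enzyme still works, and base the mouse on that set.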